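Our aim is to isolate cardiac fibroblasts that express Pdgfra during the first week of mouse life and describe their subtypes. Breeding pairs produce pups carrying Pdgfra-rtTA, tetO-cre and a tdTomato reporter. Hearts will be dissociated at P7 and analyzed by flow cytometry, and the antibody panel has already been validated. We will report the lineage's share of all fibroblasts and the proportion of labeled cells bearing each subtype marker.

The estimate depends most on getting enough doxycycline into the newborns. Feeding the dam is convenient, but milk is thought to deliver too little, and injecting her relies on milk as well. Cells that fail to recombine would be counted outside the lineage and shrink its apparent share. We will therefore begin induction by dosing pups directly.

1. Pregnant females will remain on ordinary chow so that embryonic lineages are not induced.
2. At P0, each pup will be weighed and injected once intraperitoneally with 100 mg/kg doxycycline. The volume in microliters is dose (mg/kg) × weight (g) ÷ concentration (mg/mL). Using 10 mg/mL in sterile saline, a 1.2 g pup receives 12 µL. We will use a 30-gauge or finer needle and record leakage.
3. Dams will receive 625 mg/kg doxycycline chow from P0 to P7.
4. Before the main cohort, a pilot will compare this regimen with chow alone. The benefit has been described only qualitatively, in lung, and maternal dosing could prove adequate for heart. A separate undosed litter of the same genotype should show only rare labeled cells.
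5. Efficiency will be calculated for each pup as the number of cells positive for both tdTomato and PDGFRα divided by all PDGFRα-positive cells. If it is low, we will examine injection technique first and then pilot repeat dosing.
6. Once coverage is satisfactory, lineage share will be calculated as labeled fibroblasts divided by all fibroblasts, and reported alongside efficiency.
7. Subtype composition will be calculated separately as the fraction of tdTomato-positive cells bearing each marker. It will not serve as evidence of successful induction, because a sparsely labeled population can show the same proportions.

Since exposure continues until collection, our conclusions will refer to cells that expressed Pdgfra during the first week, and will not treat the label as a pulse at birth.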